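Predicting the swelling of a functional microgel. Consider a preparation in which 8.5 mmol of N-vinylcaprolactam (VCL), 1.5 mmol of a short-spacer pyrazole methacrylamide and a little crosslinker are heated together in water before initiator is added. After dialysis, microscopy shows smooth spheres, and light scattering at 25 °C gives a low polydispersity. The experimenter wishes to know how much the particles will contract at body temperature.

The short spacer is the warning sign. A fast-reacting monomer with hydrophobic groups beside the backbone can exclude VCL instead of gaining a VCL shell. At 15 mol% in batch, expect nearly pure comonomer spheres, however uniform, with little or no contraction. Determine composition by proton NMR of weighed, dry polymer against an internal standard, and compare sizes at 20 and 50 °C. Missing poly(VCL) signals and constant size indicate exclusion. Switch to a long-spacer methacrylate, or lessen the enrichment by adding comonomer about three minutes after initiation, then remeasure composition.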